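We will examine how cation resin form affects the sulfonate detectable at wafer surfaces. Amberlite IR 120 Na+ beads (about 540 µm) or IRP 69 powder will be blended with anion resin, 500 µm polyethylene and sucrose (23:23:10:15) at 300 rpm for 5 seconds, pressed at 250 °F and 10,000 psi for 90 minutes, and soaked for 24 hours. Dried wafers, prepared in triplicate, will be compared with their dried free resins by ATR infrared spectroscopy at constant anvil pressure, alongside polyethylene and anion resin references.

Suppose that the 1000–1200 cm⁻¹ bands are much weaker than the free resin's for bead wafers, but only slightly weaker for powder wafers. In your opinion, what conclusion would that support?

ATR samples only about the first one or two micrometres of material touching the crystal. Sulfonate bands at 1000–1200 cm⁻¹ therefore report resin within that thin layer. A 540 µm bead can be hidden by a thin polyethylene film or by sitting slightly below the surface, whereas fine powder can coat the much larger polyethylene particles and occupy much of the wafer face. Both formulations contain about 41% cation resin by mass once the sucrose has dissolved, so bulk dilution alone cannot explain the contrast.

One concern is an unrepresentative spot or batch, since a bead is comparable in size to the sampled area. A single reading could easily miss the resin. However, chance would have to produce similar misses across three wafers, and consistently missing resin would itself indicate sparse surface exposure. Several positions per wafer would refine the size of the effect, but are unlikely to reverse a large, consistent difference.

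Optical contact also matters, because constant anvil pressure does not guarantee equal contact, and beads shrink on drying. Comparison with each free resin only partly corrects this. Poor contact would weaken the polyethylene bands as well, whereas covering by binder would leave them strong, so the references help identify the cause. Residual sucrose absorbs in the same region, but a 24-hour soak should remove it from exposed surfaces, and the characteristic sulfonate pair near 1008 and 1040 cm⁻¹ can confirm the assignment.

The result would support the conclusion that powder leaves substantially more sulfonate detectable at the dried wafer surface than beads do, relative to each free resin. The beads are most likely covered by polyethylene or recessed within it. It would not show sulfonate destruction, which is improbable for the sodium form at 121 °C, or establish lower exchange capacity in the wet wafer.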